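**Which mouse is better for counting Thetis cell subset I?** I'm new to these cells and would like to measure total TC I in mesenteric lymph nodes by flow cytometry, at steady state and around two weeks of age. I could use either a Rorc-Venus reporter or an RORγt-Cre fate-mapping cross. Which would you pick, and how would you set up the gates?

**Accepted answer:** Neither label will give you the total. Around 40–50% of TC I in that setting are Venus-negative, even though they belong to the subset transcriptionally. Fate mapping sounds safer because it permanently records past expression, but the majority of those negative cells remain unlabelled. They and their progenitors probably express RORγt too weakly or briefly to register, though it's possible they never expressed it.

Surface markers give you a practical route:

1. Gate live single cells.
2. Exclude cells staining for TCRβ, TCRγδ, CD19, B220, NK1.1, Ly6G, CD88 or Ly6C, and those with high Siglec-F.
3. Select MHC class II-high, NCAM1-positive cells. NCAM1 is what keeps conventional dendritic cells out.

A CD45-positive gate is worth adding, as neural cells and some stroma have NCAM1 too.

Look at the reporter only after step 3, and quote the total with both fractions. If you need to compare with conventional counts, call the positive portion "RORγt-positive TC I". Use the Venus mice for that breakdown, and let the surface stain do the counting.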